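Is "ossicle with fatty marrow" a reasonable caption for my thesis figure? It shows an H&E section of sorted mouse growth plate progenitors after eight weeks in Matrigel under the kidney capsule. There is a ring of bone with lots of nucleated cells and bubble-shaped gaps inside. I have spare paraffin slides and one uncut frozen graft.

That caption is premature, because persisting Matrigel can produce the same bubbles as fat. Use your spare slides for perilipin and the frozen graft for Oil Red O, each beside similarly processed fat. Positive rims plus lipid justify "adipocytes." If only the controls stain, write "non-adipocytic spaces, probably residual gel."

The nucleated cells also need checking, as they might be inflammatory. Compare them with normal marrow, and use "marrow-like" only if you find megakaryocytes, precursors of several blood lineages and sinusoids containing red cells.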